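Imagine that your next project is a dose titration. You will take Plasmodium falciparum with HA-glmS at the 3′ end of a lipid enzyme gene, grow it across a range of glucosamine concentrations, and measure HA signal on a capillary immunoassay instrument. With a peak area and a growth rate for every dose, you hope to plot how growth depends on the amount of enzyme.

Now, which sample will you call one hundred percent? Most of you will choose the tagged line at zero glucosamine. But you have already altered that gene. At pfut, in 3D7 trophozoites, the cassette alone more than doubles RNA and protein. With a start like that, the first half of the signal you remove is all surplus, and much of your curve never tests a shortage. How commonly other loci behave this way is unsettled, so you measure yours.

First, give the untagged parent the same dilution series as your clones, including zero and 5 mM. That supplies your normal level and shows what the sugar does by itself.

Second, collect at about 120 hours, and look at smears before you do. Tagged clones can cycle more slowly, and you need to compare like stages.

Third, and this matters most, use an antibody that recognises the native enzyme. However precise your instrument, anti-HA gives no enzyme peak for a parent with no tag. Normalise each peak to tubulin. If you lack such an antibody, use efficiency-corrected RT-qPCR within the coding region, remembering that RNA only stands in for protein.

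Fourth, divide the untreated clone by the untreated parent. That is your baseline. At each dose, divide the treated clone by the untreated clone. That is your fraction remaining. Report both, multiply them, and put the product on your horizontal axis. One now means the parental amount.

Fifth, follow growth for three cycles, because an effect on cycle length can be missing in the first and plain by the third. Confirm that the parent is unaffected at the doses you interpret.

Then see how far left your points reach. If they go well below one, read the enzyme requirement from that region. If they stop near one, try stronger depletion or build a conditional deletion.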